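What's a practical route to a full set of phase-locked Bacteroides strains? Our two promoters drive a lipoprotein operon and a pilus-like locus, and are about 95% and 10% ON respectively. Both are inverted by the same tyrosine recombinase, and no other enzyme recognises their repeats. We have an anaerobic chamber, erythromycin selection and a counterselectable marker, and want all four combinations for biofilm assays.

Best answer: People often worry that another recombinase will undo the lock, but your repeats have no other taker.

The awkward part is that each switch strongly favours one side. Locking works like a snapshot, recording the crowd as it stands, and a state that needs two unusual settings at once is scarcer than either.

Your OFF/ON strain would be 5% of 10%, or one deletant in 200 if the switches are independent. Finding it with 95% confidence means around 600 unrelated clones. An ordinary screen would give mostly ON/OFF and probably leave the set unfinished.

Use the deletion only to get a parent, then reshuffle its promoters with a temporary copy of the recombinase. Plasmid-borne enzyme can abolish the visible preference, although the suggested explanation, stronger expression, hasn't been established.

Put the gene and a working promoter on a shuttle plasmid that replicates without integrating, and grow the deletant with it under selection. Wait until orientation PCR gives strong signals for both directions of each switch. Passage several cultures without erythromycin, plate, and patch to find sensitive colonies. Type about 30, and let those frequencies tell you whether more are needed. Save several isolates per combination, checking that each lacks the plasmid and holds its orientations after passage.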